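Someone blotting for a protein naturally expects it at its predicted mass. Claudin-23 from colon cells, however, can run several times higher, probably in assemblies that resist detergent. Cutting the membrane down to the predicted region removes the evidence, and the protein is declared missing.

A geneticist likewise expects every fertile descendant in a male-sterile maize family to carry the restoring mutation under study. Some carry new restorers instead, so a demand for perfect agreement can exclude the right gene. Each rule describes the typical case and makes no allowance for real exceptions.

**Exercise**

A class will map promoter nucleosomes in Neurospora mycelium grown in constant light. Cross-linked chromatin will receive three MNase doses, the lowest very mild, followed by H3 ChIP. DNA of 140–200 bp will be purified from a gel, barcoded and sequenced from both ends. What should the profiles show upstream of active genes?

**Solution**

Expect troughs, but they may overstate how many promoters are empty. The gel slice is the trimmed membrane, and fragile nucleosomes are the exceptions that the rule forbids. In yeast and flies, mild digestion already cuts them below 140 bp. Whether Neurospora has many such particles needs checking.

Tolerating exceptions is a good start in maize, whereas merely taking a wider slice would leave the short fragments swamped by intact nucleosomes. Recover the smaller DNA as well, then separate the size classes after sequencing. For each digest, count fragments under 140 bp per million fragments of that class. Where a fragile nucleosome is present, the mildest digest should show a peak inside the trough, and that peak should shrink with stronger digestion.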